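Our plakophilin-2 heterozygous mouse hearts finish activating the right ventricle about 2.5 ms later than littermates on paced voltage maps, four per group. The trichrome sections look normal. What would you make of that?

I'd take it as plausible RV conduction slowing, though still preliminary. A 2.5 ms delay is substantial in a mouse, and normal trichrome fits: plakophilin-2 heterozygotes can have reduced sodium current without fibrosis. However, finishing later doesn't necessarily mean conducting more slowly.

I'd consider these explanations, in order:

1. Sodium current is reduced, because plakophilin-2 helps organise Nav1.5 at the intercalated disc. Look for disproportionate slowing with fast pacing or flecainide. Patch clamp is the direct test, since current can fall with normal total protein.

2. The delay reflects latency or distance. Electrode position, stimulus strength or a larger RV could each shift the finishing time. Measure from earliest activation, and compare RV dimensions and local velocity.

3. Optical timing exaggerates the delay. With LV pacing, upstrokes over the thin RV can have a slow second phase, probably from the septum, which makes half-amplitude times late. This matters if it is stronger in your mutants. Compare raw upstrokes and retime both groups at the derivative peak of the first phase. That only reduces the bias, so confirm a remaining lag at two-phase sites with unipolar electrograms.

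4. Coupling is impaired. Stain for connexin 43 with N-cadherin to see whether it has left the discs, bearing in mind that modest loss alone rarely slows conduction much.

5. The sections missed patchy fibrosis. Quantify picrosirius red at several RV levels, including the outflow tract.

Start with the recordings you have, blinded to genotype. Once you've checked the upstrokes, a uniform time shift with unchanged isochrone spacing suggests latency, normal spacing over a longer route suggests geometry, and crowded isochrones indicate slowing. Check the LV too, before calling this specific to the right side. Plot each heart, because one animal can drive a result with four per group.

Next, pace each free wall directly at twice threshold and 37 °C, using cycle lengths of 120, 100 and 80 ms. Measure longitudinal and transverse velocity, then repeat after about 15 minutes of 1 µM flecainide. Recheck threshold, which the drug raises, and record sinus QRS before and after. Match age and sex, and size the cohort from your variance, expecting perhaps eight to ten per group.

If local velocity stays normal even under challenge, look at RV size by echo and at sinus breakthrough patterns for an altered activation route.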